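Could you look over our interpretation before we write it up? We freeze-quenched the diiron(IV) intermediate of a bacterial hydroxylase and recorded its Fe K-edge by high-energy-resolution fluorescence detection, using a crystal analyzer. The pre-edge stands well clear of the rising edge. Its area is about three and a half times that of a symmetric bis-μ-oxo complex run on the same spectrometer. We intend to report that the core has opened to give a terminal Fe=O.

Hold that assignment, because sharper resolution leaves the source of the intensity ambiguous. Short, uneven bridging bonds also mix iron 3d and 4p orbitals, and can roughly quadruple a closed core's calculated area. That estimate rests on limited modeling, so recalculate it for your site.

First, collect EXAFS. An Fe–Fe distance near 2.8–3.0 Å suggests a closed core, while 3.2 Å or more suggests an open one. Next, record Mössbauer spectra, since strong distortion should separate the two isomer shifts. Claim opening if the distance is long and the irons are similar. Meanwhile, report only a strongly noncentrosymmetric iron.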